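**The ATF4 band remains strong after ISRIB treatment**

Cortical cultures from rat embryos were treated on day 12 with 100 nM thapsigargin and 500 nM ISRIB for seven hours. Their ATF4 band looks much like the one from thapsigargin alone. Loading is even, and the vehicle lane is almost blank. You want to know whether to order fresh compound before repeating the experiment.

Keep the vial for now. These neurons can retain ATF4 while ISRIB partly restores their translation, so the band cannot establish failure. This behavior is not seen in all laboratories, so verify it locally.

Apply the same treatment to HEK293 cells, where ATF4 should fall. Co-stain your cultures for MAP2 and ATF4, expecting suppression mainly in non-neuronal cells. Include thapsigargin plus 2 µM GSK2606414, since PERK inhibition, unlike ISRIB, strongly reduces neuronal ATF4. Finally, measure neuronal homopropargylglycine incorporation. A rise over thapsigargin alone means that your ISRIB is working.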